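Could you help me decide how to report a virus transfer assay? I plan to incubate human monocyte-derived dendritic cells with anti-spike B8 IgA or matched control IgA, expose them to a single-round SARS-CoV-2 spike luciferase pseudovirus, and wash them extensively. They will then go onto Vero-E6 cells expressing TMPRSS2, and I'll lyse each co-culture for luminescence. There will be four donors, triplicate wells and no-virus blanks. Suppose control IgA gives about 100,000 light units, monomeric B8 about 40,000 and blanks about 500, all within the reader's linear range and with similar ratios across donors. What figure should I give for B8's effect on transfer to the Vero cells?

A single-round pseudovirus produces luciferase after it enters a cell and its reporter is expressed. Particles merely held on or inside a dendritic cell give essentially no signal. After extensive washing, the light therefore reflects virus that the dendritic cells carried over and that went on to infect a permissive cell.

Because you lyse the whole co-culture, it is reasonable to ask whether the dendritic cells make some of that light themselves. Monocyte-derived dendritic cells capture spike-bearing particles well through lectins such as DC-SIGN, but they have little ACE2 and support spike-mediated entry poorly. If the backbone is lentiviral, SAMHD1 restricts it further. Vero-E6 cells expressing TMPRSS2 readily support spike-mediated entry, so they should supply nearly all the signal. Even a generous 5,000 units from dendritic cells in both arms would move the reduction only from about 60% to 63%, which would not change your conclusion.

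Subtracting the blank gives 39,500 units for B8 and 99,500 for control IgA, a ratio of 0.40. Both readings are far above background and within the linear range, so that ratio can be taken at face value. It covers the overall process, including any effect of B8 on capture and on the infectivity of the captured virus.

For the uncertainty, average the triplicates and calculate one blank-corrected ratio per donor. Take the mean and 95% confidence interval of the four log ratios, using a t distribution with three degrees of freedom, then convert back and show the individual donors.

Report that monomeric B8 IgA reduced dendritic cell-mediated transfer to the Vero cells by about 60% relative to matched control IgA, a 2.5-fold reduction, across four donors.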